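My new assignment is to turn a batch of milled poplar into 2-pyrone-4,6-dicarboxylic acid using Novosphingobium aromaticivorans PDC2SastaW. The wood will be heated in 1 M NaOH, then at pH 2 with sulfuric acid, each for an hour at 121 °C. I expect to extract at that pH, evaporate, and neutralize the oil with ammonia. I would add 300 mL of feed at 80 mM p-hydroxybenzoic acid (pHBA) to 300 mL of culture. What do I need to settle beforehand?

The ammonium budget comes first. Pure pHBA would bring 80 mM into this feed, but the oil can bring about four times that, likely because other acids also take up base. After mixing, I could have 160 mM before counting medium or pH control. Roughly 100 mM is the warning level for this strain.

Oil-derived feed this strong can convert poorly. The evidence is thin, and either ammonium or co-extracted organics could be responsible. I'll neutralize a portion, write down the base it takes, assay pHBA and test a few dilutions against pure substrate.

If I need to know the cause, I'll set up small buffered cultures below 20 mM pHBA with extract, pure compound, and pure compound plus matching ammonium salt. Similar failure with extract and salt would tell me to cut ammonium. Failure with extract alone would send me after organic inhibitors.

I'll also reserve liquor for a workup that gets the ratio near one. I would bring it to pH 5.5 with 1 M NaOH and extract with ethyl acetate. Next I would back-extract 1500–1700 mL of solvent with twenty 200 mL portions of water, never letting the solvent fall below 500 mL. I would reduce the combined 4000 mL of water to 220 mL, neutralize with ammonium hydroxide and dilute into medium at 44.3 mM pHBA and 50 mM glucose. Then I would feed stepwise at pH 7, holding reactor pHBA under about 20 mM and still tallying ammonium.

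Recovery is about the same as with the oil, and conversion can be nearly complete. However, some acetate remains, and I'd have almost 4 L to evaporate. The improvement may come mostly from the weaker feed, so I can't count on it at 80 mM.

I'll keep the oil if it matches pure substrate or gives enough product when diluted. Failing both, I'll try the longer workup.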